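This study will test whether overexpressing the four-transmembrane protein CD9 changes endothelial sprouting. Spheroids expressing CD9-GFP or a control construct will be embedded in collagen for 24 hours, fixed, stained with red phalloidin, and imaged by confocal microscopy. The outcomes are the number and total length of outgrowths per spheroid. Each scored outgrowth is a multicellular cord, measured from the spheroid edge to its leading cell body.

Both groups will be traced in the fixed phalloidin images. Tracing a membrane tag and checking live cells would be necessary if the outcomes involved protein-induced membrane tubules, which can escape shared stains and be lost during fixation. The cords scored here consist of whole cells with abundant actin, and fine extensions beyond the leading cell body contribute nothing to either outcome.

An analyst unaware of group assignment will count the cords and sum their lengths. Spheroid values will be averaged within each independent experiment before the constructs are compared.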